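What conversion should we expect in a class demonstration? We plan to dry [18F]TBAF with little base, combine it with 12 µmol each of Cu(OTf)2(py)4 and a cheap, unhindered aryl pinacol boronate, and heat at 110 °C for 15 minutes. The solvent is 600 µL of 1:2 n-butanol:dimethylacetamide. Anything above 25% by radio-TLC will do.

Best answer: Your mediator meets both partners at once, which can cost product if it needs time with one of them first. In this chemistry, skipping a five-minute stir of copper with fluoride can halve conversion, probably because a copper–fluoride complex has no chance to form beforehand.

A penalty that large, though, belongs to low loadings, around 7 µmol. At your 12 µmol, combining everything works reasonably well, giving roughly 60%. That figure rests on thin evidence and will vary with the substrate, but it leaves a wide margin over 25%, and you have no need to save precursor. Mix and heat as planned, then cool, quench with 1 mL of water and spot the plate.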